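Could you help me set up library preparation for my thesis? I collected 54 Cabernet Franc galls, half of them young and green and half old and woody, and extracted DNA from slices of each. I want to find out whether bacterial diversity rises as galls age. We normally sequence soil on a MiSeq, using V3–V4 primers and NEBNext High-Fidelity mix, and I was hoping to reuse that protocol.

Your soil protocol would spend most of its reads on vine organelles, so I would change it as follows.

1. Compare the primers with grapevine's organelle small-subunit genes. Make the reverse primer finish on a conserved bacterial base that differs in chloroplast.

2. Most importantly, buy it with a phosphorothioate linkage between the two final bases, or switch to non-proofreading Taq. Proofreading normally erases the mismatch, letting chloroplast return. Reports conflict, including an unexplained exception with your mix, but do not depend on that.

3. Check database coverage, permitting no mismatches in the last five bases. Expect to lose nearly all Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes. Choose another approach if they matter.

4. With NEBNext and adapter-bearing primers, try 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute, then gel-purify.

5. Sequence a few young and old galls with each primer version. If chloroplast persists, revisit the mismatch, protection and enzyme. If it virtually vanishes, provisionally allow for 30–90% bacterial reads, the others being mainly mitochondrial, and size the run on your lowest fraction.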